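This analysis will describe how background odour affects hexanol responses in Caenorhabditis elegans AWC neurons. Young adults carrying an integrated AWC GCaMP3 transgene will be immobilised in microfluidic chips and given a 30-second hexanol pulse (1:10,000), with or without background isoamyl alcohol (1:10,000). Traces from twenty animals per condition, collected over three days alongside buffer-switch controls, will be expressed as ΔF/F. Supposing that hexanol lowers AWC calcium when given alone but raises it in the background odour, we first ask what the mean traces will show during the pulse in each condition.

I begin with what GCaMP imaging needs from a neuron. The familiar use is to detect a calcium rise from a quiet baseline, so reporting inhibition requires enough resting calcium for fluorescence to fall. Does AWC have that? It is tonically active without odour, attractive odours lower its calcium, and their removal produces a rebound. GCaMP3 is fairly dim at low calcium, which may compress the decrease, but hiding it would require AWC to rest near the indicator's floor. In buffer it normally sits sufficiently above that floor, and a 30-second pulse is long compared with the indicator's response time.

Next I wonder about the baseline in isoamyl alcohol. That odour itself suppresses AWC, so the starting fluorescence may be lower, making a given rise look larger as ΔF/F. This matters for comparing amplitudes, but dividing by a smaller positive baseline cannot reverse the sign. If anything, the suppression leaves more room to see an increase.

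Could the switch itself mimic a rise? An interruption of isoamyl alcohol would trigger an odour-removal response, but a background-odour design keeps it at the same concentration in both streams. Flow artefacts and bleaching would have to rival the odour response to change the reading, and the buffer-switch controls would reveal effects that large.

I therefore expect the mean traces to move in opposite directions during the pulse. With hexanol alone, ΔF/F should fall below zero within a few seconds and stay depressed, probably rebounding above baseline after the pulse ends. In isoamyl alcohol, it should rise above zero after hexanol arrives, possibly sagging before the 30 seconds are over. The rise may well be larger than the dip, although their sizes will not translate directly into calcium changes. The buffer-switch traces should remain close to flat.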